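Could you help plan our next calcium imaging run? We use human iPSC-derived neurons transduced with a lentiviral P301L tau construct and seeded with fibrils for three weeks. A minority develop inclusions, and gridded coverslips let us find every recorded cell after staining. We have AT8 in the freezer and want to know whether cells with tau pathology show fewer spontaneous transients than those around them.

Most people would extract, stain with AT8 and treat negative cells as healthy. In seeded P301S transgenic neurons, however, extraction can conceal widespread early staining, and affected controls would shrink your difference. That evidence is narrow and labs disagree, so test your own cells.

Include transduced, unseeded cultures, plus seeded and unseeded neurons without mutant tau. Before recording, fix seeded and unseeded transduced coverslips in detergent-free 4% paraformaldehyde, permeabilise, and compare AT8 at identical settings.

With viral overexpression, both may be bright. In that case, classify recorded cells blind as inclusion-bearing or inclusion-negative with MC1, pFTAA or extraction. Leave out an early-pathology class, because diffuse AT8 cannot be attributed to seeding.

If the cultures do separate, keep recorded coverslips unextracted. Score cells with above-baseline diffuse or punctate signal separately from inclusion-bearing and apparently unaffected cells, and compare within coverslips.

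Whichever route you take, compare the negative neighbours' transient rates with those of transduced, unseeded neurons. A match supports using them as controls. A deficit could mean missed pathology or a network effect.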